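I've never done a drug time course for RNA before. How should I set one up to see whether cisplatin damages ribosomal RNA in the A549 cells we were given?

I'd start with vehicle, 10 and 50 µM cisplatin, harvested at 0, 6, 24, 48 and 72 hours, with vehicle controls at every time. Seed about 150,000 cells per well in six-well plates the day before. Make fresh 1 mM stock in 0.9% saline, protected from light, since DMSO inactivates cisplatin. Handle it as a cytotoxic.

Lyse directly in TRIzol, including the pelleted floating cells, which may hold most of the damage. Measure viability in parallel wells.

Run equal amounts of RNA on a Bioanalyzer, or a denaturing gel, looking for diffuse fragments between 28S and 18S and below 18S, and a falling 28S:18S ratio. A few sharp bands could reflect apoptosis or mycoplasma infection, so test the cells for mycoplasma by PCR before interpreting them. Repeat informative conditions three times independently.

An intact trace only excludes substantial cleavage. Use primer extension to detect platinum adducts, or 47S precursor qPCR to check for reduced rRNA synthesis.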